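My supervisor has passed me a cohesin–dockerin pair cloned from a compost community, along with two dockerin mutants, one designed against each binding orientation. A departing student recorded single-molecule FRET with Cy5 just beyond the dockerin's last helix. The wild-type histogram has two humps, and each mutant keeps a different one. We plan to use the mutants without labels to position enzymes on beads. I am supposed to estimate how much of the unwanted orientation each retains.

The complementary histograms support the peak assignments, but every molecule in them carried Cy5. That dye meets different neighbors in each orientation and might destabilize just one. Wild type could keep both humps while a small mutational nudge erased one. On our beads, the supposedly excluded orientation could still outnumber the other.

First I'll model Cy5 in both complexes and look for attachment sites remote from either interface and from the mutations.

Next I need to count orientations without light. Assuming they respond differently to force, I'll tether the partners at defined positions for single-molecule pulling, give each a familiar marker domain, and discard traces lacking either unfolding signature.

I'll sort by the full trace. Final rupture force could mislead me, as a strong complex can let go easily after a stabilizing domain unfolds. If my sorting is sound, changing speed should leave the proportions alone, and the two mutants should shift them opposite ways.

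Then I'll set the wild-type pulling fractions beside the FRET fractions. If FRET undercounts an orientation, the mutant aimed at it is my chief suspect.

The deciding experiment is to pull on each mutant with and without Cy5, preferably with both wild-type preparations alongside. I mustn't drop this to save instrument time, because the dye may cost a mutant more than it costs wild type.

From each unwanted fraction f, I'll compute the odds f/(1−f). Labeled over unlabeled tells me what Cy5 does. Unlabeled mutant over unlabeled wild type tells me what the mutation does. Merely halving the odds would leave any orientation that began above two thirds in the majority.

I'll report the unlabeled fractions and cross-check by relocating Cy5. Since our beads incubate for hours, I'll also vary contact time. Short contacts may favor whichever orientation forms faster, so I shouldn't blame every disagreement on dye. Until then, each answer stays open between roughly zero and roughly its wild-type value.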